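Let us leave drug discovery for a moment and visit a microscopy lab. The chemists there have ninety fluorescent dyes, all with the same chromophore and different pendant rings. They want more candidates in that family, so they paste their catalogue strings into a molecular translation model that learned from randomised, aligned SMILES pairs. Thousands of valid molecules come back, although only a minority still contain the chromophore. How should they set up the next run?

They should rewrite each dye so that the chromophore comes first. During training, the source and target often began with the same tokens, and the model writes from left to right. Its apparent habit is therefore to keep the beginning and alter the end. If a catalogue string begins in a pendant ring, that ring tends to survive while the chromophore takes the edits. Extra sampling leaves that bias in place.

So define the chromophore as a substructure, renumber the atoms at random many times, and write each version without canonicalisation. Inspect the output atom order and keep a version that opens with the whole chromophore, or finishes it soonest. That is where most of the benefit lies. If you can reach the decoder, gain a little more by supplying the opening chromophore tokens as already written, provided they fix no pendant group and close no attachment site. Then sample at temperature 1.2.

Support for this is narrow, so try a dozen dyes both ways. Chromophore retention and recovery of known scaffolds should both increase.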